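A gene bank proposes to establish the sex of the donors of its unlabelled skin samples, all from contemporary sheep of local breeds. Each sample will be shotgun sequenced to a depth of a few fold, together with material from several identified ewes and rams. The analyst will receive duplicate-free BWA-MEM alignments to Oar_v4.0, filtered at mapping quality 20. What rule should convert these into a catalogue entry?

Let chromosome i have length Lᵢ and retain nᵢ reads. Its density, dᵢ = nᵢ/Lᵢ, is proportional to copy number times the efficiency with which its reads are counted. Define Rx as the X density over the mean of the 26 autosomal densities. Equal efficiencies would yield 1.0 in ewes and 0.5 in rams, the premise behind the human limits of 0.80 and 0.60.

That premise fails for such alignments, possibly through missing reference sequence or preferential filtering of X reads. Ewes gather near 0.75, already beneath the female limit, and rams slightly above 0.4. Yet a nearly twofold separation survives, so the boundaries belong between the positions that the sexes actually occupy. Plotting the identified animals among the unknowns reveals those positions.

To allow for scatter, let s be the standard deviation of the 26 ratios of X density to each autosomal density, and set SE = s/√26. Requiring Rx − 1.96 × SE > 0.65 for XX and Rx + 1.96 × SE < 0.50 for XY should then separate the groups. Adopt this rule if it recovers the identified ewes and rams, and catalogue intermediate samples as undetermined.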